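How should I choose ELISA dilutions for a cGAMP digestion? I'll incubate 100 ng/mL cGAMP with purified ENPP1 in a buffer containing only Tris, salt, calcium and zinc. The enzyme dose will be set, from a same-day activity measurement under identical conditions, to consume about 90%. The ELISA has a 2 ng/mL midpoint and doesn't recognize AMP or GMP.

Cross-reaction with the digestion products would be the common worry, but your assay recognizes neither.

Diluting for a predicted loss is risky when the activity is merely presumed to have survived some treatment of its source. Charcoal-stripped FBS, for example, can inexplicably lack the cGAMP-hydrolyzing activity of ordinary serum, so samples expected to be nearly empty still hold most of the input.

Your reaction contains no serum, and its only enzyme will have been measured directly, so no such presumption is involved. Use the normal rule of expected concentration divided by curve midpoint. Dilute the time-zero samples 1:50, and the digested samples, at about 10 ng/mL, 1:5.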